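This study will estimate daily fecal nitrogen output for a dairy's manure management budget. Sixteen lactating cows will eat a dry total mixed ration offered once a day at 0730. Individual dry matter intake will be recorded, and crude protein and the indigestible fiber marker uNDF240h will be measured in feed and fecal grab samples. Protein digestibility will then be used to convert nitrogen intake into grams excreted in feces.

Fecal sampling will span the full day and night, with collections every 2 hours for 72 hours pooled into 24-hour composites for each cow. Convenient morning grabs will be excluded as stand-alone estimates. The marker can cycle daily in cows on this regimen, and samples taken 0–4 hours after feeding can underestimate protein digestibility, which would inflate fecal nitrogen in the budget. Greater replication at that hour would not correct it.

For each composite, crude protein (CP) digestibility will be calculated from dry matter concentrations as D (%) = 100 × [1 − (diet marker / fecal marker) × (fecal CP / diet CP)]. Nitrogen intake will equal CP intake divided by 6.25, and fecal nitrogen will equal nitrogen intake × (1 − D/100).

Results will be described as marker-based, since agreement between composites and total collection is not established. Days with missed night collections will be repeated. The budget will use the mean of the cows' three-day averages, with its confidence interval calculated using the cow as the unit.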